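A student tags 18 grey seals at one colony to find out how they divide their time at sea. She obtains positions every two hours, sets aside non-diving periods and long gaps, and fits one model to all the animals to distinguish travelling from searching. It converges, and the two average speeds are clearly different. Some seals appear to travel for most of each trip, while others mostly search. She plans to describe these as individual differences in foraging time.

**Why is her conclusion premature?**

Seals may search tightly inside patches and loosely around them. Given only one search state, a model can assign much of the looser movement to transit, even when it converges with distinct means. Her apparent travellers may simply search more widely. The undercount can range from almost nothing to tens of percent, so a single correction cannot repair it.

**What should she do next?**

She should compare pooled hidden Markov models with two and three movement states, naming the three focused search, broad search and transit as steps lengthen and straighten. She should then map both sets of labels. The third state earns its place if it takes over winding stretches and restricts transit to rapid, directed travel. BIC alone is insufficient because it tends to favour more states.

**What can she then report?**

If the third state is coherent, she gives each seal's focused, broad and total search and says which differences persist. Otherwise she keeps two. Either way, foraging remains putative until accelerometers or video confirm it.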